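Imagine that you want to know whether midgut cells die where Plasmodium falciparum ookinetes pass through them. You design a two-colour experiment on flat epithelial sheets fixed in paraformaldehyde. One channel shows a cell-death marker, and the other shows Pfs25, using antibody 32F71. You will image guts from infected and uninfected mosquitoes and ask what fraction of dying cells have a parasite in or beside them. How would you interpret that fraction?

You cannot interpret it yet. With this fixation, 32F71 leaves ookinetes in sheets invisible, so a dying cell can look parasite-free when it is not. Your uninfected guts won't tell you, since that channel should be dark anyway. We know this from only one protocol, and we don't know why it happens. So try your exact staining on a susceptible, infected batch during invasion, and count oocysts in the leftover mosquitoes on day 10. Lots of oocysts after dark sheets means your detection failed. Until ookinetes light up within the epithelium, locate them in Giemsa-stained serial sections.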